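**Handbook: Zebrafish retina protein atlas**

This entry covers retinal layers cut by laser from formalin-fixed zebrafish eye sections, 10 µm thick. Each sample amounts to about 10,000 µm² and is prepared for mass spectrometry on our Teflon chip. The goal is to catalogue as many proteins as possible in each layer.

1. **Make 25 mM triethylammonium bicarbonate without detergent.** The customary dodecyl maltoside (DDM) tends to reduce identifications on this chip, increasingly with dose. Teflon probably limits adsorption already.
2. **Apply 13 µL per sample and invert over a prechilled 96-well plate.** Enclosure limits evaporation during heating.
3. **Keep DDM out during digestion.** Late addition also costs proteins.
4. **Validate on retina first.** Experience elsewhere is mixed, so compare identifications with and without DDM, using at least five matched regions per condition and separate searches.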